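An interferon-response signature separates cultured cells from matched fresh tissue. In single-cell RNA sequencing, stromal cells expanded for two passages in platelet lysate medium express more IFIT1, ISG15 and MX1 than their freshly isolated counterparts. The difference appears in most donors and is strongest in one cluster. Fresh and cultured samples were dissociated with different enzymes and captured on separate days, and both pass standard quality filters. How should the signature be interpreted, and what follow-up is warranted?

Treat the signature as provisional, because culture is confounded with enzyme and capture day. My best bet is a real, culture-induced state in a subset of cells, which says little about their behaviour in tissue. The medium is one suspect, since platelet lysate can itself activate type I interferon signalling in glioblastoma cells, though stromal cells may differ. Dissociation more typically induces FOS, JUN and heat-shock genes, although standard filters exclude neither effect.

I would follow up in this order:

1. Reanalyse by donor, using paired pseudobulk counts within matched cell types. Check whether the cluster spans donors and capture days, and whether it shows senescence markers such as high CDKN1A and low LMNB1. Expansion may simply have enriched one subset.
2. Test the cultures for mycoplasma, and replace any that are positive.
3. Bypass dissociation. Compare directly lysed cultures with cells exposed to each enzyme protocol by qPCR, using at least three donors on one day. RNA in situ hybridisation can establish the tissue baseline.
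4. Compare two lysate lots with serum, ideally from isolation, since activation may linger. Include serum plus heparin if your lysate medium contains it, and normalise everything to serum alone. Add 1 µM ruxolitinib to parallel wells for 24 to 48 hours. Higher expression in lysate implicates the medium even if the lots agree, while suppression by ruxolitinib supports ongoing interferon signalling. If the signature persists across media, test STING inhibition, since stressed cells can sense their own DNA.

If the claim is central, repeat the sequencing with one enzyme protocol and fixed, multiplexed samples. Until then, describe it as associated with cultured samples.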